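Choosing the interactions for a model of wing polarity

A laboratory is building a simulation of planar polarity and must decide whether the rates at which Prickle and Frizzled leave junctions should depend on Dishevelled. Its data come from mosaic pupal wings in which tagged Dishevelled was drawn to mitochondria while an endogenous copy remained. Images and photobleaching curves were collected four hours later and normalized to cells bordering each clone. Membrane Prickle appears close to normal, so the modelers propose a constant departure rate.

These data cannot justify dropping the dependence. Prickle released by sudden loss of Dishevelled can return to membranes in about an hour. The bordering cells may also be affected, so dividing by their signal can cancel part of the response. Neither the endogenous copy nor agreement with a null offers protection: sequestration can disrupt complexes dominantly, and release may be absent from null tissue. Obtain the model's inputs as follows.

1. Capture the earliest response. Express the trap directly with a 38°C shock lasting 90 to 120 minutes, as pupae do not tolerate more. Fix at once and then each hour. Record polarity and membrane association as separate variables, because returning Prickle can be patchy and unpolarized.

2. Locate a true reference. Working outward from the proximal and distal clone edges, measure each cell's cytoplasm within a fixed-size circle that touches no membrane. Average within wings, and normalize only to cells where the profile has reached baseline. Spread on the distal side alone supports a term coupling Dishevelled in one cell to Prickle in the next.

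3. Quantify early stability for Prickle, Frizzled and Flamingo, which need not respond together. Use stable amount = prebleach intensity × (1 − normalized recovery plateau).

4. Establish what scaffold remains. Compare backgrounds with and without endogenous Dishevelled, vary the tagged-to-untagged ratio, and localize the untagged protein by staining. Do not enter its blot intensity as an active concentration.

5. Exclude artifacts. Keep leaky lines at 18°C, and include animals that are unshocked, heated without the trap, or expressing the trap without its target. Verify normal partner abundance, E-cadherin and cytoskeleton. Confirm by protease cleavage, determining recovery time for each tool.

Only then should rates be fitted. Dominance is documented for this scaffold and tissue with a single endogenous copy, and its mechanism is unresolved, so simulations of other gene doses need their own experimental check.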